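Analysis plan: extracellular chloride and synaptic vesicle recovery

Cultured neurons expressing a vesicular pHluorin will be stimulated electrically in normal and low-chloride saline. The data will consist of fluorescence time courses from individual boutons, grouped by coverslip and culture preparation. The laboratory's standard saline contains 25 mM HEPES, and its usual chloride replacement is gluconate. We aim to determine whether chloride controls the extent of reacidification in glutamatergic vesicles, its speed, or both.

The primary comparison will cross anion (chloride, gluconate or methanesulfonate) with HEPES concentration (5 or 25 mM). A single matched concentration would be inadequate, because endocytosed buffer can set final vesicle pH in low chloride while having little influence in normal saline. This interaction has limited experimental support, so we will test it directly, even if calculations suggest that gluconate adds negligible buffering.

Solutions will be changed shortly before acquisition. Boutons labelled by a luminal VGAT antibody will be analysed separately. Traces will be scaled between baseline and the end of stimulation, and extent will be taken from the unconstrained plateau of an exponential fit.

Speed will be taken from the decay of protected fluorescence, imaged at 5 Hz in pH 5.25 MES saline applied immediately after stimulation. Unstimulated quenches will define background and exchange time.

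A plateau that disappears in 5 mM HEPES or methanesulfonate will be reported as buffer-dependent. Slowing shared by all four low-chloride conditions will be attributed to chloride. If a plateau remains in all four, we will examine retrieval and free calcium before concluding that full acidification requires chloride.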